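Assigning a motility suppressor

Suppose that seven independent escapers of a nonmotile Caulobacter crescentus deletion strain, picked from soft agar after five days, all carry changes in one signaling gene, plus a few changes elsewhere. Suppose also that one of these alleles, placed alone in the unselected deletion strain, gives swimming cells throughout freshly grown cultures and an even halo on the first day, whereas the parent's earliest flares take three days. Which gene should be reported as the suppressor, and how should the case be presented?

Escapers arise when rare mutant cells swim away from a stationary colony and multiply in fresh medium. Their genomes record whatever allowed them to leave, along with passengers and any changes that improved their spreading. The usual analysis compares independent escapers with their parent and credits the gene that is repeatedly altered.

That reading can mislead when recurrence is the only evidence and the selection also acts on normal cells. In Listeria monocytogenes EGD-e, for example, fliM mutations appear both in rsbX-deletion escapers and at wild-type colony edges, while the probable suppressors lie in various SigB pathway genes. Sorting out such a case calls for sequencing selected wild type and grouping changes by pathway.

Here the reconstruction settles the question. One allele, without the escapers' other changes, restores swimming before spontaneous mutants could account for it. It suppresses the defect whether or not it would also help wild type spread, so a wild-type selection is unnecessary for this conclusion. Proceed in the ordinary way.

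1. List each escaper's differences from the deletion parent, and state that the isolates arose independently.

2. Tabulate the changes by gene, showing the signaling gene's allele in each of the seven.

3. Describe the rebuilt strain, making clear that it came from the unselected parent, retains the deletion and received only that allele.

4. Show its first-day halo beside the nonmotile parent, together with the swimming seen in fresh cultures. Give the time at which the parent first produces flares, so readers can see that rescue comes earlier.

5. Identify which allele was tested directly, and list the other six as independent changes in the same gene. Record the remaining mutations as unnecessary for rescue by the tested allele.

Report the signaling gene as the site of suppression, and move on to studying how its altered product bypasses the deletion.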